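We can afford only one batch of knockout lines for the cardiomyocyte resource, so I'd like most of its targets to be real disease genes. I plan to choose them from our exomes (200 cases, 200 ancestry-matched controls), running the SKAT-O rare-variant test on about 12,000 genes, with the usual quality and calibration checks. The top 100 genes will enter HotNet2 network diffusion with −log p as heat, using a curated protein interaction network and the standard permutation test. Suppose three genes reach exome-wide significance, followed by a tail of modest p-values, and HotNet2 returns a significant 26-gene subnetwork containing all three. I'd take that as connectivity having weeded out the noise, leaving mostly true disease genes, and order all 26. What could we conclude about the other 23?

Let's start with what goes in. If none of 12,000 genes mattered, a calibrated test would still give about 100 with p below 0.008. So a tail of modest p-values in your top 100 is roughly what chance supplies. Ancestry matching and quality checks guard against bias, but they leave that sampling noise intact, and with 200 cases many real genes will miss the list.

Could connectivity sort the tail? HotNet2 groups genes by how much heat they exchange, which depends on their scores and network positions. Your three hits are the strongest sources, so a chance gene near one can join its subnetwork just as a true partner would. Curated networks also give well-studied proteins more recorded connections, while a real but obscure disease gene may be left out.

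Does the permutation test rescue it? It asks whether subnetworks this large turn up more than expected under randomization. Three real genes in one neighbourhood, plus the bystanders they pull together, could pass that test. So could a module of 26 real genes. The significance belongs to the overall pattern and gives no error rate for individual members.

Being close to a disease gene does improve a candidate's odds, but that needn't get us to a majority. For illustration, if ten of the 97 tail genes were real and the network captured every one, that would be superb enrichment, yet 13 of your 23 would still be false. Nothing in this result tells us there are even ten.

So the 23 would be network-nominated candidates with an unknown true fraction, and I wouldn't order all 26. With only one batch, I'd first check them against independent human genetic evidence, such as another cohort or segregation in families. Then order the three plus those that hold up, even if the batch ends up much smaller.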